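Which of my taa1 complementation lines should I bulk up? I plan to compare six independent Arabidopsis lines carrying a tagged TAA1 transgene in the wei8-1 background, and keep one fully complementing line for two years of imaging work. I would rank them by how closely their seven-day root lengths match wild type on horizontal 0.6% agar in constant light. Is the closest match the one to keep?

That ranking could select a dead transgene, because wei8-1 itself has nearly normal root length under those conditions. Grow all six vertically on sucrose medium with 1% agar, for three days in darkness and four in continuous light, beside wild type and untransformed wei8-1. The mutant then shows severely disturbed gravitropism and meristem degeneration. If partial complementation leaves only a slight deficit, even this test may miss it. Check that the controls separate, then bulk up a line that matches wild type in both downward growth and meristem health.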